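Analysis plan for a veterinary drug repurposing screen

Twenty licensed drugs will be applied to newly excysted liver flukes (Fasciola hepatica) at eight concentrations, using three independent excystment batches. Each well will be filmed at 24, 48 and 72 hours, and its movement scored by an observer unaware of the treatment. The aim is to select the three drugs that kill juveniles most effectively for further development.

Selection for killing will rest on viability staining. Video scores, normalised to time-matched solvent wells, will yield motility IC50 values only. Juveniles can stay alive through days of total immobility at concentrations some thousandfold above that IC50, so ranking by movement could favour drugs that merely paralyse. How often this happens is poorly established, and we will check each drug directly.

Directly after the last film, the filmed flukes will be washed three times in phosphate-buffered saline at 37°C. They will receive fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) for 20 minutes at 37°C in darkness before two-channel imaging. A valid run requires green solvent controls and red killing controls (a susceptible strain given 40 µM triclabendazole for 72 hours).

Exclusively green flukes will count as viable and exclusively red flukes as dead, with others tabulated separately. We will report 100 × viable / examined by dose, with counts and replicates. Unstained wells will have survival recorded as "not determined", and "flukicidal" will be reserved for confirmed death.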